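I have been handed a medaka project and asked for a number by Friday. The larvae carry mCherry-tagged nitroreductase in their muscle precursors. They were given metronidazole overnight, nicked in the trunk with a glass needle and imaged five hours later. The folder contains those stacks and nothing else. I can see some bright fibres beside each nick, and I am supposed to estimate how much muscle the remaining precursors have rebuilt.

Most people would start by counting the red fibres. But dying precursors release mCherry, and injured fibres probably take it up, turning red without any fusion. I will report these wound-confined fibres as probable uptake, with earlier labelling not excluded, and give no repair estimate. Since that inference comes from zebrafish, I must check it in medaka. I will image the same fibres before wounding, hours afterwards and daily for three days, exclude pre-existing and transient label, and count only lasting label gained when vehicle larvae are repairing.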